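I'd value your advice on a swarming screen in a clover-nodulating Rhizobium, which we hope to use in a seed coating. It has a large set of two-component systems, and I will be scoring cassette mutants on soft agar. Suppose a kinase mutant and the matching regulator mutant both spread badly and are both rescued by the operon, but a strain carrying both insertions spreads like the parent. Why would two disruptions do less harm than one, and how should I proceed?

A single knockout can change two things at once, removing a function and leaving the other protein unpartnered. Complementation reverses both, so your rescues would not show which mattered. The double lacks both partners, which makes it the strain to judge the requirement from.

The pattern you describe occurs with BprRS in Burkholderia, though that gives no assurance of it in Rhizobium. Its cause is unsettled. The leftover protein may cross-talk with another system, but a construct effect, such as overexpression of adjacent genes, is also possible. I would proceed in this order.

First, confirm the observation. Put two independently made doubles in the same run as the parent and both singles, and measure before spreading saturates, since a slower strain can catch up on a full plate. Specify a meaningful defect beforehand and require the double's confidence interval to exclude it. If the isolates differ or fall in between, add replicates and look for secondary mutations.

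Second, check the constructs. Run the rescues with empty-vector controls and maintain selection against plasmid loss. If you have reason to suspect the cassettes, start by trying unmarked in-frame deletions.

Third, test the leftover partner directly. Give the double the kinase gene alone and, separately, the regulator gene alone. You may need single-copy or inducible expression. If poor swarming returns, that supports a role for the lone protein, and phosphorylation-site variants are the first thing to try for the mechanism. If it doesn't return, leave the cause open.

You need not solve the mechanism to answer the screening question. If the double reliably matches the parent, record that each single disruption impairs swarming but that the system is dispensable for it under your conditions.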